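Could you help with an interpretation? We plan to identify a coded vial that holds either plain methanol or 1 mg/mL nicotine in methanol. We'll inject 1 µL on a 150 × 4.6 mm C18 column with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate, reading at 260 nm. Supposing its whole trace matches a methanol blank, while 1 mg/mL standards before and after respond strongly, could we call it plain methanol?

Your method relies on a sparse additive for retention and delivers the sample in a very different liquid, a combination that can make peak shape unreliable. With 5 mM hexafluorophosphate, even 1 µL of methanolic nicotine can give a deformed peak that varies between runs, for reasons still unknown.

To mislead you, though, that effect needs a conclusion that depends on shape, such as calling a shoulder an impurity. You are choosing between a microgram of nicotine and none. A deformed band still passes through the detector and absorbs light, and your bracketing standards would show that this load is easily seen, however untidy their peaks.

So yes, that result would identify the vial as plain methanol. Run the blank, standards and unknown just as you describe.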